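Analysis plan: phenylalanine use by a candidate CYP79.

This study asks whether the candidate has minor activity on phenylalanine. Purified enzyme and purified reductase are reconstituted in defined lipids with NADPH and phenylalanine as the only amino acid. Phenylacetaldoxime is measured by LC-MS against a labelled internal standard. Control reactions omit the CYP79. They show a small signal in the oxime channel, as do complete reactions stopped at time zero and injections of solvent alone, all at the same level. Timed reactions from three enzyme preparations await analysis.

We will use conventional blank subtraction. That would be doubtful in living leaves, where the host supplies background product and an active CYP79 can suppress the supply. Such experiments call for unsubtracted results and an additional enzyme of different specificity. Here the reaction contains no host metabolism, and solvent alone gives the full background. The signal arises in the analytical system, where enzyme activity cannot remove it, so no unrelated CYP79 is required.

Blanks will be interspersed with samples to track instrument drift. For each preparation, we will calculate net oxime as the mean amount in complete reactions minus the mean in matched no-CYP79 reactions. Dividing by incubation time and enzyme amount will give the rate, using only time points within the linear phase.

We will report the mean rate and its 95% confidence interval, treating preparations as the replicates. A significant excess over the blank will support phenylalanine use in vitro. A signal indistinguishable from the blank will be reported as no detectable activity under these conditions, with the detection limit stated.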